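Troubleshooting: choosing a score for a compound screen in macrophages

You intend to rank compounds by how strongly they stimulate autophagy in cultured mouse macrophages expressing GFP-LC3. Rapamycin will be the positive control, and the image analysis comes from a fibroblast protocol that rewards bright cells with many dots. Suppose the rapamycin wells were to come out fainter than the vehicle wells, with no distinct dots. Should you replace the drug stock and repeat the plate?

Macrophages are highly endocytic and degradative, and in such cells dimming under a known inducer deserves attention. In fly garland nephrocytes, Tor knockdown induces autophagy yet lowers the GFP signal of tagged Atg8a, probably through rapid consumption in autolysosomes. Atg5 knockdown raises the signal. A rule that rewards brightness ranks those genotypes backwards.

Other labs' results are mixed, and macrophages given drugs may behave differently, so test the direction yourself. Image control, mTOR knockdown and Atg5 knockdown cells alongside vehicle and rapamycin wells, with the same reporter and settings. Measure GFP over whole cells and divide each replicate's value by the mean of its matching controls. Note whether dot counts follow the treatments as well.

If induction lowers GFP and Atg5 knockdown raises it, treat dimming as evidence of more autophagy and confirm the best compounds by electron microscopy. Otherwise, choose a readout that follows the controls, such as dots or electron microscopy. Keep the rapamycin stock for now and run this control plate first.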